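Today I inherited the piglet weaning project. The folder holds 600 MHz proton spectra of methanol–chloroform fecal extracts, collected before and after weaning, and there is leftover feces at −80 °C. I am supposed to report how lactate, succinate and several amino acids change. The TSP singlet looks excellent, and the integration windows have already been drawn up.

Before using those windows, I need to know what lies beneath the peaks. A good TSP line does not exclude broad background at 1–5 ppm. If that supplies a fifth of an integral, my answer is 25% high, and weaning could change the background itself.

I will stack the spectra on identical axes without offsets. If the valleys sit at different heights, my first choice is ultrafiltered fecal water, using 3 kDa units rinsed ten times and spun at 14,000 × g for 30 minutes at 4 °C.

If filters are scarce, I will prepare matched references from both ages. Then I will take each extract spectrum, subtract the lowest value within ±W of each point, and remove the offset measured in the empty first sixteenth. I can start at W = 175 Hz, but that is a rat setting at 700 MHz, so my filtrates must decide the single width I use.

After masking water and reintegrating, I will believe only changes that withstand nearby widths and also show in the filtrates.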